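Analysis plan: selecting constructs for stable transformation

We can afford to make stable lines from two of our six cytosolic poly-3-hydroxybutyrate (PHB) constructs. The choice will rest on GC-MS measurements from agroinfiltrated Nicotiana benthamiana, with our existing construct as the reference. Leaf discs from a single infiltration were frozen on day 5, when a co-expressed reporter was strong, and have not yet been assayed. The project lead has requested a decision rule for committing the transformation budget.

The stored discs date from day 5, when cytosolic PHB may still be undetectable despite strong expression. A shortlist drawn from them could reflect background noise, so no construct will be eliminated for a negative result in that material.

Selection will use a new experiment with about ten biological replicates per construct and pathway-free controls. Marked areas will be infiltrated on day 0 and again on day 5, using matching mixtures from fresh cultures. Tissue will be weighed and frozen on day 13, giving the polymer time to build up. Damage will be reported alongside yield. Because the benefit of the second dose has not been isolated from that of waiting, we will retain both.

The reference must exceed the controls and the quantification limit, or the decision will be deferred. If it passes, we will advance the two constructs with the highest mean PHB per tissue mass, reporting the uncertainty of each. An absent immunoblot band at harvest will not be grounds for exclusion. Performance in stable lines will need its own confirmation.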